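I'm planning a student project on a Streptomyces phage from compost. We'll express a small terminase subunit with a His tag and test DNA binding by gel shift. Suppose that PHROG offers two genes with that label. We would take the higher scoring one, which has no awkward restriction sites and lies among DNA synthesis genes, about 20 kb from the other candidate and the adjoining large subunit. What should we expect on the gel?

You would be choosing between rivals for one job by how closely each resembles its own database family. That comparison can't tell you which family has the right name. If a reference is misdescribed, its closest matches inherit the mistake with the greatest apparent authority.

So I wouldn't count on a shift, as your favoured gene may have nothing to do with packaging. Your student could spend months troubleshooting an empty result, or take unrelated DNA binding for terminase activity. This is only a suspicion, since phages do rearrange their genes.

It comes from Kuttervirus, where phrog_800 carries the same label in the September 2021 release but probably encodes a deoxynucleoside kinase. The usual terminase pair is elsewhere, the neighbouring genes make DNA building blocks, and the protein matches kinase structures.

Before ordering primers, compare both of your profiles with pdb70. Consider hits above 80% probability and below an E-value of 1e-3, and check that they extend beyond a small domain. If the distant duplicate matches an enzyme that suits its neighbours, give it that putative function in spite of its higher PHROG score. If nothing clear emerges, mark it uncertain. Unless the search argues otherwise, clone the candidate beside the large subunit.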